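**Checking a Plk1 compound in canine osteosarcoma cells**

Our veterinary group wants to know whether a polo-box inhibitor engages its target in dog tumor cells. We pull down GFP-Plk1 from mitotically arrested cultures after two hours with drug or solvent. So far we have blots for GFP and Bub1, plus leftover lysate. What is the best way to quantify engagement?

**Top answer**

Most people would quote the fall in Bub1/GFP, but that mixes displacement with lost priming. Bub1 relies on Cdk1 phosphorylation, which Plk1 inhibition probably weakens through feedback. Roughly half the signal can vanish indirectly, despite nocodazole or okadaic acid.

Switch to the Plk1-primed partner PBIP1/CENP-U, using an antibody that detects the phosphorylated dog protein. Resolve its slow-migrating band, subtract background and normalize to precipitated GFP-Plk1. Divide the drug value by the solvent value to obtain F, and take 1 − F as apparent inhibition. Check shifted and unshifted PBIP1 in the lysate as well, and reduce dose or exposure if the shifted pool shrinks.

Now repeat with a bait mutated at a drug-contacting residue, having shown in vitro that it resists the drug yet holds phosphopeptide. Its F should stay close to 1. With full resistance, any shortfall reveals indirect or off-target loss.

Findings differ among groups and may not carry over to dogs, so test whether Bub1 leaves that resistant bait in your cultures.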